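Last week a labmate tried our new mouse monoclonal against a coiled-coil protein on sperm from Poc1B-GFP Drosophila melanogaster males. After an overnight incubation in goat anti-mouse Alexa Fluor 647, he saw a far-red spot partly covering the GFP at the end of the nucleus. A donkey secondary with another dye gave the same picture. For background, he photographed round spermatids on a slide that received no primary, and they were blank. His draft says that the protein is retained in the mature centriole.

The claim is not yet supported, because the secondaries alone could have produced these images. Both are whole mammalian IgG, and most such goat and donkey conjugates decorate the nuclear base of mature fly sperm when no primary is present.

None of his three checks rules this out. The unwanted binding occurs across hosts and dyes, so agreement between the two secondaries is expected. It partly coincides with the centriole, so the GFP overlap is expected as well. Early spermatids can be free of it, so his background photographs show the wrong cells.

He should return to the slide without primary and photograph mature sperm at the original exposure. He should then repeat the experiment with an anti-mouse nanobody (VHH) or chicken anti-mouse IgY. Support for these rests on only a few conjugates, so his must pass that same check. A nonimmune mouse IgG of matching isotype and concentration will help reveal sticking by the primary. If the spot survives these changes and disappears in sperm lacking the protein, he can keep the sentence.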